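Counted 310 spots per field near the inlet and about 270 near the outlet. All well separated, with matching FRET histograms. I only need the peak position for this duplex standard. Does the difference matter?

No, it doesn't matter for the peak position. Spot density affects how many molecules you measure, and it only starts to distort FRET values when neighboring spots overlap or contaminate the background estimate. Yours are well separated and the histograms match, so you have already made the check that counts.

The difference is also small. Random counting variation is about 17 spots per field at this density, so a gap of 40 between two single fields could be chance. If it holds across many fields, a slightly higher density near the inlet is normal, because molecules bind as the solution enters and leave a little less for the far end.

Pool the fields from both ends, exclude the donor-only population, and fit a Gaussian to the FRET peak. Five to ten fields will be plenty. Averaging about the first ten frames of each molecule gives every spot equal weight and keeps bleaching from skewing the result. For an error bar, use the spread of peak positions between fields, or between slides if you need day-to-day reproducibility.

If you are comparing with a published value or another instrument, apply the background, leakage, direct excitation and gamma corrections. For a routine check on your own setup, the apparent peak is fine as long as you process it the same way each time.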